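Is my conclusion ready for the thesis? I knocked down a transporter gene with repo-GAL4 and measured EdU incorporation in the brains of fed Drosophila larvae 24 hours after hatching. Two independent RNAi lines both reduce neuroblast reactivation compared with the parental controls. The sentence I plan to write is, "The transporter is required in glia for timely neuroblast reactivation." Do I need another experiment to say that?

**Best answer:** A GAL4 knockdown acts wherever the driver is expressed, whatever the line is called. That matters when you credit one glial subtype. In the brain at your stage, for example, the "subperineurial" driver moody-GAL4 also reaches almost half of neuropil glia, so a subtype claim would require counting which cells are labeled.

You used the pan-glial driver repo-GAL4, and your sentence claims only a requirement in glia. It holds whichever subtypes are responsible. With two RNAi lines and parental controls behind it, you can keep it as written.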